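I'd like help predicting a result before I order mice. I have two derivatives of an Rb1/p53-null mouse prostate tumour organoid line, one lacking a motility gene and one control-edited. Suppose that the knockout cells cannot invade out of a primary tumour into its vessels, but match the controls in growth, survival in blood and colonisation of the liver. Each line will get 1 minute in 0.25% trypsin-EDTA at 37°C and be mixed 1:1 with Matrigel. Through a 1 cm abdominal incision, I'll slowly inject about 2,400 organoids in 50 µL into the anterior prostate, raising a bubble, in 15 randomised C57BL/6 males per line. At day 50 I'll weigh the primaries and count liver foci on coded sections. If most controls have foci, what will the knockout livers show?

The knockout livers should show few or no foci, while the primaries weigh about the same as the controls.

Because these cells survive in blood and colonise normally, you might wonder whether the needle could put them straight into the circulation and bypass their defect. That would require appreciable entry into a vein, which is unlikely with a slow injection that raises a contained bubble. One minute of trypsin leaves mostly clumps, and the Matrigel soon sets around them. Prostatic veins also drain towards the lungs, where stray clumps would tend to lodge before reaching the liver. Liver seeding should therefore depend on invasion out of the growing primary, the step your knockout cannot perform.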